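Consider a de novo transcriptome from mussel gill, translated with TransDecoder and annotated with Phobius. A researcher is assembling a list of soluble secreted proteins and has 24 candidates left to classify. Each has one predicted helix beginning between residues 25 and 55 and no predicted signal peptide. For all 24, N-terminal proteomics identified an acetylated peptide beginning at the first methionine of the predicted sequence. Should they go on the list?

The decision follows from how an early helix call can arise. Signal peptides and membrane anchors both contain a hydrophobic stretch, and Phobius distinguishes them partly by position.

Suppose that stretch begins at residue h of the real protein, and the predicted ORF adds e residues before the true start. Phobius then sees it at position p = h + e. When TransDecoder starts too early, e is positive, and a signal peptide can shift far enough to be called a helix. With unverified starts, this is the reason to cut back to the closest methionine upstream of the helix and predict again.

For these mussel proteins, the acetylated N-terminal peptides establish that translation begins at the predicted methionine. Therefore e = 0 and p = h. The residues ahead of each helix belong to the protein, and removing them could only manufacture a misleading signal peptide call.

The ordinary reading thus applies. Keep the sequences intact, classify all 24 as predicted membrane proteins, and leave them off the soluble secreted list.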